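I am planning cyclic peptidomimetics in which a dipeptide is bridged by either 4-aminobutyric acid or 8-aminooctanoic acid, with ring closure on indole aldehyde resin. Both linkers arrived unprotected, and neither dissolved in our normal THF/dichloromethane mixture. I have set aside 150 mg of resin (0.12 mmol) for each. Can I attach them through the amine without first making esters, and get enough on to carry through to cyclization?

Yes, both can go on directly by reductive amination in 3:2 acetic acid/methanol. Resist choosing trimethyl orthoformate just because the medium is acidic. A heavy charge of 3 Å sieves gives roughly three times as much bound linker. The ratio is tentative and may shift with chain length, which you can check by assaying Fmoc release after trying each agent.

Take up 20 equivalents of linker in glacial acetic acid (7.5 mL). Shake with resin, sieve beads (5 g) and anhydrous methanol (5 mL) at 37 °C for 18 hours. Separate the suspension from the sieves, then stir it with sodium cyanoborohydride (30 equivalents in 2.5 mL methanol) for 18 hours at ambient temperature. Hydrogen and possible HCN require venting in a hood, and the liquids require cyanide disposal.

After methanol washing and drying, protect the amine with Fmoc-OSu/DIPEA (3 and 9 equivalents, DMF, 2 hours). Wash well, then protect the carboxyl with trityl chloride/DIPEA (2 and 10 equivalents, dichloromethane, 18 hours).

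Prioritize the eight-carbon linker, because the four-carbon one tends to cyclize poorly even when well loaded.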